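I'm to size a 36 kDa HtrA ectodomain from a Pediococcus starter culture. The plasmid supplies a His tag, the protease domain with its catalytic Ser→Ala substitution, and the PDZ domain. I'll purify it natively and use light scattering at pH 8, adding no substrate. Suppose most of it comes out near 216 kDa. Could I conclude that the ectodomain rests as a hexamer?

That would be six chains, but I'd be observing one molecule and making a claim about a slightly different one. The inference holds only if the difference leaves association alone, and even a small change can tip that balance.

My difference is the catalytic serine, whose replacement is known, in one HtrA, to give mostly hexamers from a monomeric ectodomain. So I could be sixfold too high. Would refolding help? It might remove host peptides, but the cause is unknown and the mutation would remain.

I need the wild type, and Gram-positive ectodomains can be purified active. I'll revert the mutation, confirm full length and β-casein cleavage (10 µM each, 37°C), and size both versions at 10, 50 and 200 µM, without expecting a trimer. If the intact, substrate-free wild type is monomeric, I'll report that as the resting state and call the hexamer mutant-associated.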